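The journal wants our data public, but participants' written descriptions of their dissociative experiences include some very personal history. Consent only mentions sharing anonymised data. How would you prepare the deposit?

I would deposit the anonymised numerical data openly and withhold the full descriptions, since personal histories can identify people even without names.

1. Confirm the plan with your ethics committee and data protection officer.
2. Replace the narratives with coded themes, leaving out rare life events.
3. Assign new random IDs, remove dates, IP addresses and file metadata, band ages, and merge demographic combinations shared by fewer than five people.
4. Have a colleague try to identify participants, checking comment fields too.
5. Upload to OSF or your institutional repository with the codebook, analysis scripts and a statement explaining the restriction, which journals usually accept.

If the editor needs the text, offer redacted versions under controlled access, provided your committee agrees that consent covers this. Otherwise, seek fresh consent.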